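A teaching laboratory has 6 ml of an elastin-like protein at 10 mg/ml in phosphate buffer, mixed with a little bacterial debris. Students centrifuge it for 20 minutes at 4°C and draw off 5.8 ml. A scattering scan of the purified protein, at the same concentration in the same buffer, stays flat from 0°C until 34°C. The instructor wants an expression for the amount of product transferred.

Begin with what centrifugation separates. Debris and large aggregates sediment, while dissolved chains remain spread through the liquid in an ordinary benchtop run.

Let M be the starting product mass and L the fraction that sediments. Conservation of mass leaves M × (1 − L) in a liquid volume V. Drawing off a volume v therefore transfers:

m = M × (1 − L) × v/V.

Next, decide what L should be. For a hydrophobic chain already starting to aggregate in the cold, L is appreciable and increases with time in the rotor, which would favor a very short run. Here aggregation begins at 34°C, fully 30 degrees above the run temperature. The chains remain dissolved, so L is approximately zero and the expression reduces to the familiar concentration times volume:

m = (M/V) × v = 10 mg/ml × 5.8 ml = 58 mg.

The students should keep their 20-minute spin and expect about 58 mg of the original 60 mg. The remainder is in the liquid left behind, and spinning more briefly would not recover it.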